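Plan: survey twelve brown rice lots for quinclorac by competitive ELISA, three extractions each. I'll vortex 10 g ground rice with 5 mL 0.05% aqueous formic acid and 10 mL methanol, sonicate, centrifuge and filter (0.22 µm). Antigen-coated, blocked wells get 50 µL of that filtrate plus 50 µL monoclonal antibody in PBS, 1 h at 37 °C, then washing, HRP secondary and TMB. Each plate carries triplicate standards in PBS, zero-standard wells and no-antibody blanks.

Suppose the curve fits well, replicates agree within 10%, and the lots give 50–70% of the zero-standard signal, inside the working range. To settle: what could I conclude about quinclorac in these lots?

Your samples and standards reach the antibody in quite different liquids. The extractant is about two-thirds methanol, and you add the filtrate undiluted, so the competition runs in roughly 33% methanol for an hour at 37 °C. The standards contain none. Many hapten ELISAs tolerate around 5–10% methanol, and some 20%, but a third commonly changes both antibody binding and the curve's sensitivity. In a competitive assay, any lost binding reads as analyte. A 30–50% loss would explain your entire result, and that is quite plausible at this solvent level.

The extract also brings acid and rice components. Formic acid contributes at most roughly 2 mM in the well against about 5 mM phosphate, and the rice will buffer some, so I would rank pH below methanol. Bran lipids and phenolics from 10 g of rice in only 15 mL could add appreciable interference.

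Your controls cannot separate these effects from quinclorac. The curve and zero wells describe binding in PBS, the no-antibody blanks measure background, and replicate extractions reproduce the same interference. Having all twelve lots in a fairly narrow band also fits a shared solvent effect, although it doesn't prove one.

You therefore couldn't conclude that any lot contains quinclorac, or report concentrations. The likeliest reading is that methanol and matrix cause much or all of the suppression, with any real residue unresolved. Run extraction solvent alone and an extract of confirmed quinclorac-free rice beside the PBS zero. Then dilute extracts about tenfold in PBS, giving roughly 3% methanol in the well, or evaporate and reconstitute them if dilution costs too much sensitivity. Prepare standards and the zero in identically treated blank extract, check recovery from spiked rice, and confirm remaining positives by LC-MS/MS.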